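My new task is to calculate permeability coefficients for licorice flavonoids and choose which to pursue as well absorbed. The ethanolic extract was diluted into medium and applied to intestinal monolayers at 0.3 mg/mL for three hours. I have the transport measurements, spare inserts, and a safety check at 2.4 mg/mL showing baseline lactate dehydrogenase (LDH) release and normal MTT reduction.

My ranking needs intact cells at 0.3 mg/mL, which nobody checked. Harmful constituents may precipitate at 2.4, and early MTT can miss leakage, so apparent absorption could reflect damage. Evidence for this is limited, so I will test it.

I will run twofold doses from about 0.04 to 2.4 mg/mL for three hours at constant ethanol, checking cell-free mixtures for absorbance lost on centrifugation. LDH release is 100 × (treated − vehicle) / (full lysis − vehicle). Unless 0.3 and everything beneath it stay under 10%, I will repeat transport below the first failing dose before ranking.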